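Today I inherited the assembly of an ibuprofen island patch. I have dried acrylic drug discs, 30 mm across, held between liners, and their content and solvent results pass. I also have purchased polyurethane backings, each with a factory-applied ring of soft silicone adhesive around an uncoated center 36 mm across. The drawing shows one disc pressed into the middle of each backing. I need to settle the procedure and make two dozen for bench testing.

I will press the discs onto the backings at room temperature, just as the drawing shows.

The construction that would worry me is a sheet of previously cured silicone gel laid over an acrylic matrix and held only by that contact. Such a layer can part from the acrylic and stay on the skin. Avoiding that means coating liquid silicone onto a well-dried matrix and curing it in position.

My 30 mm disc, though, sits inside a 36 mm bare area. The acrylic sticks to polyurethane, the ring has its own attachment to the backing, and a 3 mm gap separates them all the way around. Nothing depends on silicone holding to acrylic, so ordinary assembly will do.

1. I will inspect each backing to make sure that its center is clean and its ring is intact.
2. I will lay it flat, adhesive side up, and use a simple template to locate the center without touching the ring.
3. I will take one liner off a drug disc and lower the exposed face onto the bare film, starting at an edge to keep air out.
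4. I will roll it down evenly through its remaining liner, rejecting any piece that creases or overlaps the border.
5. I will remove that liner and cover the whole face with one confirmed to release from both adhesives.
6. I will pouch the patches and allow the bond to develop overnight.
7. I will apply three spares to a test panel and pull them off, checking that the island and border both leave with the backing.
8. I will send finished samples for the usual ibuprofen content and release assays, and retain some for storage testing, since drugs can migrate into polyurethane.

If those routine checks pass, I can write this up as our assembly procedure.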